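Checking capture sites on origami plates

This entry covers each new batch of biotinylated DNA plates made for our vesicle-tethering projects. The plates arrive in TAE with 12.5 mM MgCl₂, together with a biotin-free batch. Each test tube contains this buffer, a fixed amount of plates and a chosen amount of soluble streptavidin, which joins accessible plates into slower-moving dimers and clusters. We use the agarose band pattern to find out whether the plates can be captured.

1. Keep the usual magnesium buffer. Magnesium needs removing when a gel shift tests anchoring to zwitterionic vesicles, because it can bind DNA to their headgroups and imitate anchoring. These tubes contain a soluble protein and no lipid, so that cannot happen, and magnesium usefully keeps the plates folded.
2. Incubate both batches across the same streptavidin range, including zero. A range matters because excess streptavidin caps the sites without joining plates.
3. Cast and run a cooled agarose gel with the normal magnesium supplement, so that the structures remain stable during separation.
4. Measure the background-subtracted monomer band with protein, I, and without protein, I₀. Calculate 1 − I/I₀, which gives the fraction drawn into larger complexes. This can understate total binding, because a plate carrying streptavidin alone may barely shift.
5. Check that the biotin-free monomer band is unchanged at every dose. Gel-shift results are not uniform across labs, so specificity needs confirming with our own materials.
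6. Record the batch as capturable if only the biotinylated plates form complexes, since that ties the shift to their capture sites.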